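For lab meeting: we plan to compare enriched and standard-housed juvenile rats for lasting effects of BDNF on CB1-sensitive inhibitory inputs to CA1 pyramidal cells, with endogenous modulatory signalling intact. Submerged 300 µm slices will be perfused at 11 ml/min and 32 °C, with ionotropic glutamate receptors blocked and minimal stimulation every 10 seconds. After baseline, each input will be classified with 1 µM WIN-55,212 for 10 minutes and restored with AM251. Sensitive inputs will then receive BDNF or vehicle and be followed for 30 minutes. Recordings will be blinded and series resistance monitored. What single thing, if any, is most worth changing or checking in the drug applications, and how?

The first consideration is whether the drugs reach the synapses. BDNF adsorbs to tubing and penetrates tissue slowly, but fast perfusion and a 30-minute observation period make delivery a lesser concern. The flow also supports oxygenation at 32 °C. Glutamate receptor blockade removes polysynaptic excitation, while vehicle recordings and series resistance monitoring address drift.

The next consideration is where the classification drugs go afterwards. WIN-55,212 is lipophilic and leaves a 300 µm slice slowly, which is why an antagonist is needed to restore transmission. That recovery reflects AM251 occupying CB1 receptors, without implying that either drug has left. AM251 is itself very lipophilic and binds tightly, so faster bath exchange will not reliably clear it during a recording. Each input therefore meets BDNF with its CB1 receptors largely blocked, and inverse agonism may also have shifted its baseline release.

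This conflicts with the requirement for intact endogenous signalling. BDNF acting through postsynaptic TrkB can mobilise endocannabinoids that suppress GABA release through CB1, and that component would be missing. Any housing difference in tonic endocannabinoid signalling would also be masked. Vehicle controls share the blockade, so they cannot expose the problem, and a null result could look convincing.

Moving WIN to the end would protect the BDNF period, but any lasting depression could occlude the WIN response and bias which inputs count as sensitive. Depolarisation-induced suppression of inhibition avoids this, since it identifies CB1-sensitive inputs beforehand and recovers within a minute or two. With stimulation every 10 seconds and frequent failures, several trials will need averaging, using a pipette solution with little calcium buffering.

The change most worth making is to replace the WIN and AM251 classification with this depolarisation test, confirming its CB1 dependence in separate slices. As planned, the experiment is very likely to block one of the pathways it is meant to measure.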